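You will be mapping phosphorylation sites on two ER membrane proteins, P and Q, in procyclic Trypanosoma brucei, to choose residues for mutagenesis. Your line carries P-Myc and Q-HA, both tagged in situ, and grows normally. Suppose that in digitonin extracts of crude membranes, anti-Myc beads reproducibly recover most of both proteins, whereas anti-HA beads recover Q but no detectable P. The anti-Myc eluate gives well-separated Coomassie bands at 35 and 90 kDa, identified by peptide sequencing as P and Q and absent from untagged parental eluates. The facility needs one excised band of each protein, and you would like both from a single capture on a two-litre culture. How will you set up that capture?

Anti-Myc beads already recover most of both proteins, and they give separate Coomassie bands whose identities have been confirmed by sequencing. Scaling up that capture is the natural choice, although the failed reciprocal pull-down deserves some thought before I commit two litres.

If most Q travels with P, I would expect anti-HA to bring down some P. Perhaps the HA tag is buried in the complex, so those beads see only free Q, or perhaps antibody binding displaces P. Q-HA might even reach the Myc beads independently of P, since the parental control lacks both tags. These possibilities would matter for a claim about interaction, but the facility only needs each protein in a gel slice, and the 90 kDa band is Q however it arrives.

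If a well-run capture nevertheless led me to the wrong residues, the likeliest explanation would be that it had selected one phosphorylation state of Q and left another behind. That would worry me if only a small fraction came down. Here most of Q is recovered, so the band should represent the bulk of the extracted protein. A site confined to the remainder could be missed, but that hardly justifies a second purification for an initial map.

Antibody chains, at roughly 25 and 50 kDa, should run clear of both bands. Tagging in situ and normal growth make a gross expression artefact unlikely, and Coomassie-visible material is encouraging for coverage, though rare sites may escape detection. The more practical danger is losing phosphates while preparing membranes.

I will make a digitonin extract of crude membranes from the whole culture and perform one anti-Myc capture, keeping the established proportions of cells, detergent and beads and the same washes and elution. As a precaution, I will keep everything cold with phosphatase inhibitors from lysis onwards. I will then excise the 35 and 90 kDa bands from the same gel. I am confident this will supply both proteins for mapping.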